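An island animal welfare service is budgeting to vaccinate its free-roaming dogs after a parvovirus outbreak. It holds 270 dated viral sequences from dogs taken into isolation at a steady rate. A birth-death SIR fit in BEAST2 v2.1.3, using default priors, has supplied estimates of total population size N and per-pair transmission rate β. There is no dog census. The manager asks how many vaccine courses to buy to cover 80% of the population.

**1. Cross-check N and β using approximate Bayesian computation (ABC) with a tree-shape kernel before ordering. Why does this matter most?**

The order is 0.8N, so it inherits any error in N. These BEAST2 settings can exaggerate N around fivefold while making β around tenfold too small, despite good convergence. The service could therefore buy several times what it needs. Matching early outbreak growth offers little reassurance, since the errors partly cancel in βN. ABC usually recovers both parameters more closely, although BEAST2 remains preferable for removal and sampling rates.

**2. How is the cross-check carried out?**

Construct a bifurcating maximum-likelihood tree, rooted and time-scaled from tip dates. Generate about ten trees for each proposed parameter set, dropping tips at random until 270 remain. Ladderize all trees and scale each to a mean branch length of one.

Pair every internal node in one tree with every internal node in the other. Their similarity K is the total of Δ = λ·exp(−d²/σ)(1 + Δleft)(1 + Δright), initially with λ = 0.35 and σ = 2. The term d² totals squared differences in corresponding child branch lengths. Tips and differing child configurations contribute zero. Average K(A,B)/√[K(A,A)K(B,B)] over the simulations to get k.

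Move with probability min(1, exp[2(k_new − k_old)/τ]), multiplying the exponential by prior and proposal ratios if priors are nonuniform or proposals asymmetric. Take about 10,000 steps, indexed by t, with τ = 0.01 + 0.01·exp(−0.0025t), lowering τ if scores are nearly flat.

**3. Which estimate should determine the purchase?**

Plot N against β for both methods. Comparable products, with BEAST2 giving larger N and smaller β, suggest the bias. It may not occur everywhere, as findings are mixed, so test both pipelines on simulated alignments like the island's. Calculate 0.8N, with an interval, from whichever recovers N better, and never simply divide by five. Tell the manager that this assumes evenly mixing dogs, constant sampling, no spread after capture, and branching times that reflect transmissions.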